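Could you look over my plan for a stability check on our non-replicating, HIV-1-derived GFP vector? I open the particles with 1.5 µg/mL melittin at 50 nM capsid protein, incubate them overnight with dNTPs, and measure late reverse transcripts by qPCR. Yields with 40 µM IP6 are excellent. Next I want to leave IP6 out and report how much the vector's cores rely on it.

First titrate melittin at 1, 2.5, 5, 10 and 20 µg/mL, with and without IP6 at every dose. Divide supplemented late copies by unsupplemented copies, and work where that ratio plateaus high and supplemented yield stays strong, probably near 10 µg/mL.

Your excellent yield only shows that nucleotides get in. Below about 2.5 µg/mL at your input, late DNA can form without added IP6, possibly because leftover membrane protects the core, so you could understate its reliance. Evidence for that threshold is thin, so let your own titration decide.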